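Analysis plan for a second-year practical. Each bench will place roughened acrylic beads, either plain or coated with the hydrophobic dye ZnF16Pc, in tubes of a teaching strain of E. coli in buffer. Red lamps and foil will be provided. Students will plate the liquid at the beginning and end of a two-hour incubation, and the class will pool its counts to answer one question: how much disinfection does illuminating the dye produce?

The worksheet will require four conditions, each in at least three tubes: coated lit, coated wrapped, plain lit and plain wrapped. For each tube, students will calculate R = log10(initial count/final count).

Their first comparison will be between the two wrapped conditions. Plain roughened acrylic lowers the count by about half over this period even in darkness, probably through cells attaching to it. With the ZnF16Pc coating, the count hardly moves until illumination begins. A student who subtracts the plain-bead loss therefore removes something the coated tubes largely never experienced, and understates the answer by around 0.3 log, or some 50 points on a percentage scale.

The light-dependent effect will instead be R(coated lit) − R(coated wrapped). Students will also calculate R(plain lit) − R(plain wrapped), and deduct any such effect of the lamp alone before crediting the dye.

If both the lamp effect and the coated wrapped loss are negligible, the class will report R(coated lit) as it stands, with the three controls in their own rows.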